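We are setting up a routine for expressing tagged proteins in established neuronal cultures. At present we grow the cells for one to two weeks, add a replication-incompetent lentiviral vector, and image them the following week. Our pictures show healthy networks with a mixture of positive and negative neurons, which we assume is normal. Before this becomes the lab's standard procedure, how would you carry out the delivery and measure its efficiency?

A negative neuron may simply be one that the vector never reached. As cultures mature, they deposit a mesh rich in hyaluronan, with openings that can be narrower than a lentiviral particle. Your current routine leaves that mesh standing, so it probably labels fewer neurons than it could. The most useful change is to have hyaluronidase present throughout the first two days of exposure.

Make the solution on the day of use, dissolving the bovine testicular enzyme in complete medium at triple strength. For the best coverage, that means 90 U/mL for a working 30 U/mL. The mass in milligrams is the required units divided by the U/mg on your lot's label.

Next, draw down the conditioned medium until it and the vector will total two-thirds of the final volume. In a 600 µL well, leave 400 µL less the vector volume. Pipette in 200 µL of warmed stock, follow directly with vector, and rock the plate gently. Do not wash. After a minimum of 48 hours, resume replacing a third of the medium twice a week.

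Measure efficiency after seven days as the tagged fraction of NeuN-positive cells, which excludes glia. In parallel wells, count dead cells using propidium iodide and Hoechst on the third and seventh days. At 10–30 U/mL, death should not rise noticeably, but 100 U/mL can be damaging.

Before standardising, run 0, 10 and 30 U/mL side by side. The method rests on little replication, its benefit fades with age, and cultures beyond twelve days need their own validation. Check morphology or physiology too, because hyaluronan affects both, and use less enzyme or none if your endpoint moves. Apply the chosen condition to all groups, and leave out the enzyme for projects requiring intact perineuronal nets.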